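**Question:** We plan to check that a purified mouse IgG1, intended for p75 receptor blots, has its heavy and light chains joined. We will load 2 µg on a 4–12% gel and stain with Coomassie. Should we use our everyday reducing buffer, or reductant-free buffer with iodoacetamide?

**Best answer:** Leaving out reductant preserves unwanted associations along with the bonds you care about. That misleads when it keeps much of a protein from running as bands. The p75 C-terminal fragment in cell lysates can smear and lose monomer this way, probably through aggregation, and is better run with 1% β-mercaptoethanol, which its transmembrane disulfide survives.

Your sample, though, is purified, soluble IgG, a textbook case of a protein that resolves well in SDS without reductant. Its interchain disulfides are also exposed, so reducing buffer would give chains near 50 and 25 kDa whether or not they had been joined. Use the reductant-free buffer as usual, and look for a main band at roughly 150 kDa.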